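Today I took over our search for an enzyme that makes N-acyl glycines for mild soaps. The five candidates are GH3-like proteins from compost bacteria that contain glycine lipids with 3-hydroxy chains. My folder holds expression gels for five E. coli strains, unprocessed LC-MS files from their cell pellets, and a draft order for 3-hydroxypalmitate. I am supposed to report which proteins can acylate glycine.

Pellet data like these arise when an expressed enzyme works on whatever substrates its host happens to supply. An active GH3-like protein can leave no trace, possibly because free fatty acid is scarce, though that is unproven. Feeding may not help, since E. coli turns incoming fatty acids into acyl-CoA. My first real screen must therefore be in supplemented lysate.

I also need plain palmitate on that order. The hydroxy acid matches the native lipids, but it could give so little signal that I would discard a good enzyme.

I'll make cell-free extracts of the five strains and an empty-vector strain at about 1.5 mg/mL protein. For each acid separately, I'll dry 10 µL of 200 mM stock with 100 µL of 0.1% Triton X-100, resuspend in Tris and sonicate for 20 minutes. That goes into a 200 µL reaction with 100 µL extract, 50 mM Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂ and glycine. My untested starting guess for glycine is 1 mM.

After 30–60 minutes at 30°C, I'll add 500 µL methanol and 250 µL chloroform, finish a Bligh–Dyer extraction and pool several organic phases per condition. The product weighs the acid plus glycine minus 18.011, putting N-palmitoyl glycine at [M−H]⁻ 312.254. In hydroxy acid samples I'll also search for diacylated material, as host enzymes may add a second chain.

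I'll believe a peak if the vector control lacks it and it drops sharply without ATP, magnesium or fatty acid. The recipe comes from a single ornithine enzyme, so I should try other chain lengths and amino acids. If we later want the natural pathway, I'll combine the hydroxy acid reaction with lysate containing a candidate O-acyltransferase, look for mature lipid as the main product, and seek a native deletion.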